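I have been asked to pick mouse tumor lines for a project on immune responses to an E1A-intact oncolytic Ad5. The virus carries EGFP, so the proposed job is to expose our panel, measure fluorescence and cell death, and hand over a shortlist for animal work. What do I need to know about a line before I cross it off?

I need to know whether its tumors respond. B16 given ZD55 stays essentially dark and unharmed at 1,000 PFU per cell, yet produces E1A, displays more MHC I and CUD-independent evidence of exposure in the form of raised surface CD80, and responds strongly when injected as a subcutaneous tumor. My screen would lose it.

For other dark lines, an E1A blot can uncover missed entry, but it is no established predictor of response. I will run a small intratumoral virus-versus-vehicle pilot in immunocompetent mice, accepting that this selection strategy has not been benchmarked, and shortlist the responders.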